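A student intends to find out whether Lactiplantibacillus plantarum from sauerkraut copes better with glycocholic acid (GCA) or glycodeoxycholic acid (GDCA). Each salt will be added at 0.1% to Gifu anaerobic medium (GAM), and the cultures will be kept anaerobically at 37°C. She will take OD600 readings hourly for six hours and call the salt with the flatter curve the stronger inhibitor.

**1. What could a hasty ranking get wrong?**

It could mistake a change in the broth for a difference in growth. GAM can slowly turn solid with 0.1% GDCA, though the support for this is no more than anecdote. A culture that has set cannot be mixed or sampled properly, so its curve is unreliable.

**2. What should she do?**

She should prepare GAM with no salt, 0.1% GCA, 0.05% GDCA and 0.1% GDCA, each with and without cells at assay density. She should incubate these as planned and tilt them hourly for six hours. GCA at 0.1% and GDCA at 0.05% work with Lactobacillus paragasseri JCM 5343, but her organism needs its own check.

**3. Why does the broth set, and which dose should she choose?**

The cause is unknown, so the tubes must decide. If 0.1% GDCA stays fluid, she keeps it. If only 0.05% does, she uses that and states that GDCA was at half the GCA dose. If neither does, she goes lower or compares growth endpoints on MRS agar.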